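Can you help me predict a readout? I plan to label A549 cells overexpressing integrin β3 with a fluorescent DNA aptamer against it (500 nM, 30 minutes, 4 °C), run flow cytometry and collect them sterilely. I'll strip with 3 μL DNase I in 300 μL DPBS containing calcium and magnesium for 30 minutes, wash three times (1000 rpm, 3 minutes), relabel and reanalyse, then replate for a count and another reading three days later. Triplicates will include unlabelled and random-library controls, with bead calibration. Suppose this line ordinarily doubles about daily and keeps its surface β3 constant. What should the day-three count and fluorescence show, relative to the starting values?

If the day-three count were misleadingly low despite normal-looking controls, the likely cause would be handling shared by every group. Unlabelled and random-library samples would not expose damage from chilling, sorting, DNase or centrifugation if they underwent the same steps. Halving the expected yield, however, would require losing half the plated cells or a full day of growth. A549 cells are robust, brief cooling and gentle spins are routine, and extracellular DNase I does not reach the nuclear DNA of intact cells. A lag of a few hours is much more likely, and an unprocessed well would measure it.

A misleadingly low fluorescence could arise if carried-over DNase digested the fresh aptamer, which neither beads nor negative controls would reveal. Three washes should dilute the enzyme by roughly a thousandfold or more, though, and labelling at 4 °C further suppresses its activity. The immediate relabelling also tests this directly, since the signal should return to its original level.

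The day-three count should therefore be about eight times the number of viable cells replated, perhaps slightly less after reattachment, provided they have room for three doublings. With fresh labelling under the same conditions, bead-calibrated fluorescence per cell should be about equal to the starting value and well above both controls. That reading needs fresh aptamer because the day-zero label will have been shed, degraded or diluted, while the daughter cells maintain their surface β3.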